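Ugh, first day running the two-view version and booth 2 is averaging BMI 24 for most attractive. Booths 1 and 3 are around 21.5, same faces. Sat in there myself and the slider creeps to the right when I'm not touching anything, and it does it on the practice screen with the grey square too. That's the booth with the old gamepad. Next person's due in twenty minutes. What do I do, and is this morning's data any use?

That's almost certainly stick drift from the old gamepad. The creep happens with the grey square too, so it isn't the faces, and if right means heavier it would explain the high average. Treat booth 2's slider data from this morning as unusable, but keep booths 1 and 3.

Before the next person arrives:

1. Unplug the gamepad, restart the task and leave the practice slider untouched for 30 seconds. If it stays still, you've found the fault.
2. Plug in a spare, ideally the same model as in the other booths, keeping your thumbs off the sticks as it connects. A mouse or keyboard will do if the task already supports it, but record the change and leave the old pad disconnected.
3. Run a few trials under a test ID, checking that the slider reaches both ends, stays put on release and saves the value you chose. Do the hands-off check in booths 1 and 3 when they're free.
4. If it still creeps, or isn't sorted with five minutes to go, close booth 2 and use the other two, even if someone has to wait. You can look for a stuck key or another connected controller later.

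Keep the booth 2 files, but flag every session from this morning as an equipment failure, including those with sensible-looking values. Don't subtract 2.5 to rescue them, because the error depends on how long each person took and how much they fought the drift. Note the IDs, times and fault now, tell whoever runs the study, and recruit replacements, since these participants have already seen the faces. Questionnaire answers given without the pad should be fine.

At the end of the day, label the pad as faulty and check whether earlier studies in that booth also ran high. Adding a dead zone of about 10 to 15% in all booths and a hands-off check each morning should stop this recurring.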